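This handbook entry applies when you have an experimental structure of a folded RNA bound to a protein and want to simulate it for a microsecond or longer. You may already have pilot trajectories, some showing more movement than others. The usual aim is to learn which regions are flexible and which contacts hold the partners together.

Extra movement can come from real flexibility or from damage caused by the model.

1. Inspect long loops, termini and metal sites before claiming better sampling. Polarizable O3P water with ff19SB/OL3 can start disorganizing proteins there within hundreds of nanoseconds.
2. Use fixed-charge water for production, but track interface and RNA tertiary contacts throughout. OPC can preserve both for 500 ns and disrupt them later.
3. Run ff14SB/OL3 in SPC/E alongside ff19SB/OL3 in OPC. Evidence for interface loss is sparse, so your complex needs its own comparison.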